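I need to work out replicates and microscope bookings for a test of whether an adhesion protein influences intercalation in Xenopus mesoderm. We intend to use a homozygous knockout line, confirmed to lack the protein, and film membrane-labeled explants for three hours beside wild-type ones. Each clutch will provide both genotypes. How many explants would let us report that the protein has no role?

Clutch variation would ordinarily dominate my thinking, but sibling controls take care of it. The catch is that each specimen has one genotype throughout. A system that reads local differences can ignore a global change, and replication only measures that indifference more precisely.

If these cells choose contacts by comparative stickiness, any number of knockout explants could support a mistaken "no role". That probably explains why certain fly retinal adhesion mutants show intercalation defects only as mosaics. In frogs it remains something to test.

So I'll book time for mosaics, grafting a few labeled knockout cells into wild-type tissue, with wild-type grafts as controls. Replication must be planned per arrangement: mutant cells losing contact, gaining contact or surrounding the exchange, with one or both of a pair affected. A pilot should show how often each occurs. I'll then schedule enough clutches to compare even the rarest class with wild-type groups in the same explants and with uniform knockouts.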